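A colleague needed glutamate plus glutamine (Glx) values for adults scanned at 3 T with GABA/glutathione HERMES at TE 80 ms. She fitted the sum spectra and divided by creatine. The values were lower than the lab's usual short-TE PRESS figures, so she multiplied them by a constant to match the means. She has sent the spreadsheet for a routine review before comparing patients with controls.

In adults, sum-spectrum Glx usually has a higher between-subject coefficient of variation than Glx from the GABA difference spectrum, and it can vary with linewidth. Using every transient without subtraction does not protect it. Neither estimate reliably puts participants in the order that PRESS would. Her multiplier aligns the means while leaving the relative scatter, the ranking and any linewidth dependence untouched.

She should remove the multiplier and present Glx as exploratory, naming the difference spectrum in advance and retaining the sum as a sensitivity analysis. While still blinded, she should calculate SD/mean and the correlation with linewidth for both, within each region and scanner. That check matters because not every laboratory finds the same pattern. She should also examine frequency drift, which affects co-edited Glx, then compare spectral quality between groups and adjust for linewidth and scanner.

Even a tighter distribution would not prove accuracy. To claim that her values can replace PRESS, she needs paired scans from the same voxel and a consistency intraclass correlation above about 0.75.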